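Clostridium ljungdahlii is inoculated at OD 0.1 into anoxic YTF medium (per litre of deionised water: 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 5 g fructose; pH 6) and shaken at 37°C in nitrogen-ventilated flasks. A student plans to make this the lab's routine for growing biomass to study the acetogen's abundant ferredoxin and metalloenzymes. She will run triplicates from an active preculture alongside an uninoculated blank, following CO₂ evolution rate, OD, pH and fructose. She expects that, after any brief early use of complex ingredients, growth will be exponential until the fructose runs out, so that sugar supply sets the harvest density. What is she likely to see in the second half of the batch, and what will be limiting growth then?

Let's see where the fructose goes. Five grams per litre is 28 mM, enough for perhaps a gram of dry cells per litre in a rich medium. Most of the carbon becomes acetate, so pH will fall. The peptides buffer some of that, though acid could slow the final stretch. Nitrogen also strips out CO₂ that the cells would use as an electron acceptor, but ethanol offers another outlet, so that needn't stop growth.

Either way, the carbon passes through pyruvate:ferredoxin oxidoreductase and the electrons through ferredoxin. Both need iron, as does the machinery for refixing CO₂, and this recipe has no added metals. At a few tens of micrograms of iron per gram, 26 g of yeast extract and tryptone brings roughly 0.5–1 mg per litre. An iron-rich acetogen might want 0.5–1 mg per gram of cells. So supply barely matches demand even if every atom is available, and any sulfide released from cysteine could lock some away. Those are rough figures, but they leave no margin for assuming sugar runs out first.

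What happens if iron runs short? Existing enzymes keep working, but the cells can't build many more. Total activity stops rising while fructose is still being consumed. The sugar might even disappear eventually, making the endpoint look sugar-limited while each division dilutes the very proteins she wants.

So I'd expect the CO₂ evolution rate to flatten or sag in the second half, with OD rising roughly linearly and fructose still present, most likely because iron is limiting. Acidification could look similar, and her present measurements wouldn't cleanly separate the two. Before making this routine, she should run parallel flasks with about 50 µM anoxic ferrous sulfate, and adopt the supplement if it prolongs exponential growth.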